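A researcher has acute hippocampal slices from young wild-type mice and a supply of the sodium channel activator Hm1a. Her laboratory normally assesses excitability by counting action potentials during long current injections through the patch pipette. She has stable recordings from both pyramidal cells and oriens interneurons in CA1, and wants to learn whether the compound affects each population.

Question 1: What should she measure, and why might her usual assay mislead her?

Answer: She should measure the change in synaptically evoked spike probability. With the cell near −60 mV and synaptic transmission unblocked, she sets Schaffer collateral stimulation to produce four to six spikes per ten shocks at 1 Hz. She then adds 50 nM Hm1a and delivers the same shocks. Firing during long injections can remain unchanged, probably because it bypasses dendritic amplification of input.

Question 2: Why must she start near 50% and keep the intensity constant?

Answer: At that level, many failures lie within a few millivolts of threshold, and probability has room to rise. Retuning before measuring would cancel the very change she seeks. Vehicle recordings of equal duration tell her how much is drift.

Question 3: Which population should respond?

Answer: Both should, on average. Interneuron probability should gain around 0.3, and pyramidal probability should also increase with inhibition intact. Enrichment of NaV1.1 in interneurons does not make pyramidal cells insensitive, and slowing inactivation can affect even single spikes.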